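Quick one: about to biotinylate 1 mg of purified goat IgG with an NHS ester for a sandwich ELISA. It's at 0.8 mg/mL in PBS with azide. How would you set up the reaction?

I'd remove the azide, then react with a 20-fold molar excess of sulfo-NHS-LC-biotin or NHS-PEG4-biotin for 30 to 60 minutes at room temperature. Low azide levels are often tolerated, but a spin desalting column equilibrated in plain PBS, pH 7.2 to 7.5, takes minutes and also removes any leftover Tris or glycine that would consume the ester. Your concentration is workable as it is.

Your 1 mg is about 6.7 nmol in 1.25 mL, so you need about 13 µL of 10 mM reagent. Let the vial reach room temperature before opening, dissolve the reagent immediately before use, and mix it straight in. Water suits the sulfo form, while anhydrous DMSO suits either. Expect roughly three to six biotins per antibody. Two hours on ice also works, and the PEG version is the better choice if your antibody tends to aggregate.

Quench with Tris, pH 7.5 to 8, at 50 mM final for 15 minutes. Remove free biotin thoroughly, since it competes for streptavidin, using a fresh desalting column rated for your volume or overnight dialysis against three changes of PBS. Measure A280, dividing by 1.4 for mg/mL, before adding any BSA. Store at 4 °C with 0.02% azide, or at minus 20 °C in 50% glycerol.

For the ELISA, titrate from about 0.05 to 2 µg/mL. Block with BSA, because milk contains biotin, and keep azide out of the streptavidin-HRP diluent. Hold back a little unlabelled antibody for comparison. If the signal is weak, a HABA assay will tell you whether to use more or less reagent next time.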